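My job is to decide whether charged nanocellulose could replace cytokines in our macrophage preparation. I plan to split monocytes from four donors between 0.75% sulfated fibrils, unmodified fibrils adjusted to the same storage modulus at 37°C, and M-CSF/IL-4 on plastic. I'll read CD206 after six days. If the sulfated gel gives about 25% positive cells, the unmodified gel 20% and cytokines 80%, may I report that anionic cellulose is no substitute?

People will ask whether unequal stiffness hid a benefit, but the two gels will have matched moduli.

The weak point is the leap from a single representative to an entire category. That works only if the property defining the category is what determines the response. If cells react differently to its individual members, a carefully controlled negative result can be true of one and false of the next.

Sulfate is my only representative, and it happens to be a poor one. About a quarter positive is just what it should give. Carboxylate gives around 40%, and phosphate around 80%, comparable to cytokines, even with stiffness and substitution held similar. I can't explain that, as the mechanism is still open. But my report would dismiss an approach that works, and adding donors would only make me more confident in the mistake.

All I could write is that this sulfated gel induces little CD206. Which anion is attached matters greatly, so a fair test needs a phosphorylated arm. I'll get a 0.5% gel with roughly 0.84 mmol/g phosphate and check that its modulus matches the others. For each 1.9 mL I'll stir in 100 µL of 10× PBS and then 100 µL of concentrated cells, leaving about 0.45% solids. The evidence rests on just one phosphorylated material, so I'll compare ours with the cytokine control within each donor before recommending anything.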